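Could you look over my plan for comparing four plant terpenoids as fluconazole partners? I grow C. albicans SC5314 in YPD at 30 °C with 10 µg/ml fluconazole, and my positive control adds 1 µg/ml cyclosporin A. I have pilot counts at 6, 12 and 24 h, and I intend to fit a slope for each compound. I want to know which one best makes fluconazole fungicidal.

Run the experiment for three days and let the final count decide. Your slopes describe how quickly cells die at first, but they cannot show whether the survivors will resume growing. Your own control can look excellent at 24 h and be proliferating at 72 h, while a partner that matched it early stays at the detection limit.

Inoculate replicate flasks at about 10⁵ CFU/ml, including untreated and single-drug controls. At 0, 24, 48 and 72 h, wash a sample from every flask and plate it on drug-free agar. Spread 100 µl undiluted to detect 10 CFU/ml, along with enough dilutions to count a recovered culture.

Order the terpenoids by log₁₀(CFU at 0 h) − log₁₀(CFU at 72 h), taking three logs as fungicidal. Any that finish below detection share first place. List the 24 h kill separately, together with the log rise from the lowest count to the last.

The evidence for regrowth is narrow, so watch your cyclosporin flasks for it. If they recover, the assay has not failed, but beating them is no proof of strong killing.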